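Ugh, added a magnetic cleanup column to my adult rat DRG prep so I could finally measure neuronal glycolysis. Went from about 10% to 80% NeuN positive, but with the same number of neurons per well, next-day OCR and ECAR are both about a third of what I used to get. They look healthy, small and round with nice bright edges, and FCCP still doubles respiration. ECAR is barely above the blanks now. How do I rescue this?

The simplest rescue is probably to drop the column. "Small and round" suggests that it removed your large neurons, which contribute the most per cell. Lost glia are a less likely cause, because they can contribute very little OCR or ECAR in overnight cultures, even with only 10% neurons. The preserved FCCP response argues against serious damage.

To check, compare soma diameters in the input, flow-through and flushed-out retained fraction. Count neurons after the assay too, since purified cells may wash off more easily.

Then test whether your mixed prep already gives a mostly neuronal signal. Spin through 15% BSA, plate on uncoated assay plastic, and wash some sister wells repeatedly shortly after plating. Most neurons come off while non-neuronal cells stick. Assay both sets next day, then stain with NeuN and DAPI to confirm that plenty of non-neuronal cells remained. Washed rate divided by mixed rate, scaled to equal non-neuronal counts, roughly estimates their share of each readout. If it is too small to explain your effect, skip purification.

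If you do need the column, I would do the following:

- Try one, two and four times your current neuron density, using fewer wells or pooling rats. Aim for basal ECAR of roughly 10 mpH/min or more on a 96-well instrument, rising in proportion to cell number.
- Plate on poly-D-lysine and laminin, let the cells settle before moving the plate, and leave some medium behind at each wash.
- Describe your cultures as enriched for small neurons if the diameters confirm it.

Either way, use bicarbonate-free XF medium with 10 mM glucose and no more than 5 mM HEPES, because extra buffer hides acidification. Inject rotenone and antimycin A at 0.5 µM each, then 50 mM 2-deoxyglucose. Convert to proton efflux and correct for respiratory CO2, which can account for much of neuronal ECAR. A clear fall with 2-deoxyglucose shows that you can detect glycolysis, even if the basal rate is low.

Should ECAR stay near the blanks, measure lactate release over two to four hours in a small volume with a luminescent assay, which needs far fewer neurons.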